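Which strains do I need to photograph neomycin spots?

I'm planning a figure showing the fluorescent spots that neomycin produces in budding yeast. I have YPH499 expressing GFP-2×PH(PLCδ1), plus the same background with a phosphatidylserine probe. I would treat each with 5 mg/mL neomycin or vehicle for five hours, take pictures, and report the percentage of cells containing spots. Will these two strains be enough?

Best answer: Yes, they will. Neomycin produces apparently membrane-associated spots in ordinary cells with both PIP2 and phosphatidylserine probes, and standard imaging shows them.

Extra strains matter when the question is whether a compound removes the PIP2 probe from the plasma membrane. Neomycin does not visibly do that in normal yeast, although it reduces labeling when PIP2 is partly depleted. Someone about to reject a compound for lack of displacement should therefore first try cells expressing myristoylated p110α. You are counting spots, which appear without that help.

Here is how I would run it:

1. Grow both strains to exponential phase in medium that maintains the plasmids and supports probe expression.
2. Divide each culture in two. Add 5 mg/mL neomycin to one half and an equal volume of vehicle to the other. Keep the medium identical, particularly the sugar, since neomycin is more toxic on galactose than on glucose.
3. Incubate all four samples together for five hours.
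4. Image them with the same settings for the treated and vehicle samples of each probe. Choose fields in transmitted light so that striking spots don't steer your selection.
5. Decide what counts as a spot before scoring, and code the filenames.
6. Divide the number of cells with spots by the number examined and multiply by 100. Compare neomycin with vehicle separately for each probe.
7. Repeat with independent cultures and pick representative fields for the figure.

Expect the PIP2 probe to keep labeling the membrane in treated cells. That is normal at this dose and time. In the legend, describe the spots as apparently membrane-associated, since pictures alone do not establish what they contain or how they form.

Go ahead with the two strains you have.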